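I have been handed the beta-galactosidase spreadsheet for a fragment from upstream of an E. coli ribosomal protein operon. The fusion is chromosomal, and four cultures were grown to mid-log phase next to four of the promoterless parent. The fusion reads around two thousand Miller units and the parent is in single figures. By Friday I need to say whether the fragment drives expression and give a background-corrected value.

The gap between the two strains is several hundredfold, and that settles how much care the baseline needs.

I would distrust the parent as a zero if the fusion were within a few-fold of it. Inserted DNA can change the background by blocking read-through or altering the message's stability or translation. A weak promoter sitting on a lowered background can then read just like the empty reporter. In that case I would need the same fragment with its −10 elements inactivated by point mutations, and I would leave the question open until I had it.

Could such a shift matter here? If this fragment's true background were zero, or double the parent's reading, my answer would move by less than ten units in two thousand. That is under half a percent, and it changes no conclusion. Building mutants for this purpose would gain me nothing.

I will subtract the parent's mean from the fusion's mean, combine their standard errors in quadrature, and report on Friday that the fragment drives strong expression under these conditions.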